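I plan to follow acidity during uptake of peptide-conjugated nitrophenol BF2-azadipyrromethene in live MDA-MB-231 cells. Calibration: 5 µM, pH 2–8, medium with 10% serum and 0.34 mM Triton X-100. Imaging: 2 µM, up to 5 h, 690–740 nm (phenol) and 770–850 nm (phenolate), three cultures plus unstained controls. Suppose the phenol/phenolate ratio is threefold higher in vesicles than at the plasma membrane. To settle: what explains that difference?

I expect dye at the plasma membrane to face medium near pH 7.4, then encounter roughly pH 6.5 to 4.5 as endocytosis carries it towards lysosomes. Protonation converts phenolate to phenol, so the ratio moves in the expected direction.

Could polarity or viscosity do this instead? Both can affect brightness, and the surroundings can shift the apparent pKa. Effects shared by the two forms cancel in the ratio, however. To explain everything, I would need a threefold change in their relative brightness or a pKa shift of at least about half a unit. That is possible between water and lipid, but less likely for a lipophilic dye moving from the cell surface into vesicles derived from it. Meanwhile, the expected pH drop is one to three units. My serum and Triton calibration only approximates those membranes, so this concern mainly limits absolute pH values.

I would attribute the threefold difference mainly to protonation of the probe in acidic endosomes and lysosomes. I would treat pH values read from the calibration as approximate, using matched optical settings. Bafilomycin or ammonium chloride should lower the vesicular ratio towards the surface value if I want direct confirmation.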